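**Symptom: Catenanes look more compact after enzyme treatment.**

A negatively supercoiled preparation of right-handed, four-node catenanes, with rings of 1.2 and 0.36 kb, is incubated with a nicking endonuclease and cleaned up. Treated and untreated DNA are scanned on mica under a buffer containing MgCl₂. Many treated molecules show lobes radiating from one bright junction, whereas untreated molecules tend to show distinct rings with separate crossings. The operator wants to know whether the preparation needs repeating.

**Likely cause:** This can be normal behavior. Expecting supercoiled DNA to look tighter overlooks the loss of most plectonemes on Mg²⁺-treated mica. It also overlooks the positive writhe imposed by right-handed linking. After nicking, the large ring can curl into a positive loop inside the small ring, merging the crossings. Negative supercoiling hinders that curl.

**What to do:** Before relabeling tubes or repeating the digest, scan an unlinked plasmid in both supercoiled and nicked forms under identical conditions. If the supercoiled control keeps only a few crossings, greater clustering in nicked catenanes is the expected outcome. Confirm nicking on a gel, because an open outline does not establish relaxation.

Next, count junctions and their branches to sort all molecules as open, taut, bow-tie, clustered or unclassified. Retain untraceable ones in these totals, and reserve topology assignments for those with separate crossings.

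**Limits:** The mechanism is provisional, and the pattern rests on one ring geometry. Run known standards before applying it to left-handed links, much larger rings or Ni²⁺-treated mica.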